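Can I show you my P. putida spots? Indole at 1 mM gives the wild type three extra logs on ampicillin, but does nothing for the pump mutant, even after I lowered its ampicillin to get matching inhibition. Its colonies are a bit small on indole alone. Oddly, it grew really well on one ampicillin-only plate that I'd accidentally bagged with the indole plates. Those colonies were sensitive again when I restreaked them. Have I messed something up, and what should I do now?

Your bagging accident may be the most useful result here. My best bet is that the mutant can be protected, but needs less indole than the wild type. Losing a pump can shift the protective dose, which matching the ampicillin doesn't correct. Indole is volatile, so that plate probably received a low dose through the air, whereas 1 mM may stress the mutant enough to mask the benefit, though that mechanism is unproven. The small colonies fit that, and the sensitive restreaks argue against resistant mutants. The main alternative is that this one plate had too little active ampicillin.

Using one fresh batch of agar, test both strains at 0, 0.05, 0.1, 0.25, 0.5 and 1 mM indole, with and without their matched ampicillin doses. Keep the solvent constant and bag each concentration separately. Read at a fixed time, such as 24 hours, since cells can consume small doses, and score survival against the matching indole-only plate. Also recreate the accident with replicate ampicillin-only plates, some bagged with indole plates and others with plain agar, well away from any indole.

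If low doses or vapour reproducibly rescue the mutant, that pump isn't essential for protection, though a lower peak than the wild type's suggests it contributes. If growth improves in both bags, look at the bagging itself, and if it improves in neither, the original plate was probably faulty. Should only vapour work, try lower doses still. If no tolerated dose rescues it, even at neighbouring ampicillin doses, the pump looks necessary within that range, and I'd confirm that by complementation.

Do send a photo if you like, ideally with the indole-only control beside the odd plate, and check whether earlier controls shared a bag with indole too.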